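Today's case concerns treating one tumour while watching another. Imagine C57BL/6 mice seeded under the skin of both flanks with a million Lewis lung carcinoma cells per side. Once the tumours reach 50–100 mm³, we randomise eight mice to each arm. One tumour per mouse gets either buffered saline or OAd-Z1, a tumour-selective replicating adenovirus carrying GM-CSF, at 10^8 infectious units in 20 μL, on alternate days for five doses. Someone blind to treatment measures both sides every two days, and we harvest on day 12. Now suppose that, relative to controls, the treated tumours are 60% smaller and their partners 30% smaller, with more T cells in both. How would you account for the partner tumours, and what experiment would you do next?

My first thought is that local infection and GM-CSF could recruit dendritic cells, which carry tumour antigen to draining nodes and prime T cells that reach both flanks. Twelve days is enough for that, and a weaker effect on the uninjected side fits.

Could the virus simply have travelled there? Some will leak from a 20 μL injection into such a small tumour. But to explain half the local effect by direct infection, a substantial dose would have to arrive or amplify. Circulating adenovirus is rapidly cleared, largely by the liver, and, assuming the usual human backbone, it replicates poorly in mouse cells. Even a generous rough guess of 10% leaking and 1% of that lodging opposite gives only 10^5 units per dose among tens of millions of cells. I think direct oncolysis there is unlikely.

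Nonspecific inflammation is harder to dismiss, because saline controls for neither repeated viral exposure nor GM-CSF, and extra T cells need not recognise tumour. Still, these are modest local doses, and systemic cytokines would have to be sustained enough to slow an aggressive tumour appreciably. I would allow them a supporting role. I would also confirm that the GM-CSF is murine before crediting it, since the human protein is essentially inactive in mice.

My leading account is therefore an abscopal effect mediated by systemic antitumour T cells, although the counts alone do not prove it. Next I would repeat the bilateral experiment with virus or saline, each with CD8 depletion or isotype antibody, expecting depletion to remove most of the partner's benefit. At harvest I would test T cells against uninfected Lewis lung cells, an unrelated syngeneic tumour such as B16, and adenoviral antigen, and assay partner tumours for viral DNA and transcripts. CD8 dependence, Lewis lung specificity and negligible distant virus would support that account strongly.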